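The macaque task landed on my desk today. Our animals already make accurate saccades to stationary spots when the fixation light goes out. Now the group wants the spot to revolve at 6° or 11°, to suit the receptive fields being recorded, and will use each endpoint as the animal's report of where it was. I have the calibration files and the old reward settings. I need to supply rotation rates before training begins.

Each endpoint arises from seeing the target and then programming a movement, so it carries errors from both. In humans, saccades land inside the orbit at speeds far below the attentional limit of about 2 rev/s, apparently through programming. Choosing rates the monkeys can merely track could therefore give us false position reports.

I will work from gain, which is amplitude divided by radius. The human curve is roughly 0.39 + 0.56 exp(−0.010v), where v = 2πRf for radius R in degrees and rate f in rev/s. For a minimum gain g, the ceiling is −100 ln[(g − 0.39)/0.56]. Accepting 0.85 gives about 20°/s, hence 0.53 rev/s at 6° and 0.29 at 11°. If the recordings require one rate, I must use the slower.

These constants rest on limited human evidence, and even the dependence on linear speed is tentative. I will therefore pilot each animal with stationary spots and speeds straddling both ceilings, extinguishing the spot at saccade onset to limit adaptation. Short saccades must be saved, since filtering by our old reward window could hide them. Then I will refit with animal random effects, test for an additional effect of radius, and revise the rates.

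For each monkey, I will inspect gain and fit peak velocity = a√amplitude to stationary trials. Moving-target saccades beneath that curve are slow for their size.

Direction gets its own analysis. The human benchmark at 12°, up to 0.5 rev/s, is a lag near 80 ms, with wide individual variation at higher rates. Its standard deviation is roughly √[6.5² + (360f × 0.087)²] degrees.

If the group wants faster motion, stepping the spot will not cure the undershoot, and adding a stationary goal would make the endpoint report that goal. I would propose training a perceptual report with fixation held.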